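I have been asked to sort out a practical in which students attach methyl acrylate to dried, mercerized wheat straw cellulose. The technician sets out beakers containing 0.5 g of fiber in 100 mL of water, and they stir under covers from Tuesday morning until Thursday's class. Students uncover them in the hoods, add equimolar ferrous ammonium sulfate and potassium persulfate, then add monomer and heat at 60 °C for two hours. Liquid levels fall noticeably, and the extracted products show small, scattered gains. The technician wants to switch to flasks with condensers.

Dried, mercerized straw makes me check the timetable, since fiber reacted straight from dryness can be nearly unreactive until it has swollen again. Here it spends two days stirring in the reaction water. That need is already met, and I will leave the preparation alone.

The technician's reading is the sensible one. Methyl acrylate is volatile, and a hot, open beaker loses monomer while its liquid-to-fiber ratio drifts. I will approve the condensers. We should not need gas lines, because this initiator tolerates air in that arrangement.

I will rehearse it in duplicate in the hood. After 10–15 minutes with initiator at 40 °C, I will slowly add distilled monomer to 0.24 mol/L and hold at 60 °C for two hours. The product gets a water wash, 72 hours of acetone Soxhlet extraction, drying, and a second extraction to confirm its mass. Grafting is then 100 × dry mass gained / initial dry mass. If it is still low, I will check the actual liquid temperature and the persulfate dose.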